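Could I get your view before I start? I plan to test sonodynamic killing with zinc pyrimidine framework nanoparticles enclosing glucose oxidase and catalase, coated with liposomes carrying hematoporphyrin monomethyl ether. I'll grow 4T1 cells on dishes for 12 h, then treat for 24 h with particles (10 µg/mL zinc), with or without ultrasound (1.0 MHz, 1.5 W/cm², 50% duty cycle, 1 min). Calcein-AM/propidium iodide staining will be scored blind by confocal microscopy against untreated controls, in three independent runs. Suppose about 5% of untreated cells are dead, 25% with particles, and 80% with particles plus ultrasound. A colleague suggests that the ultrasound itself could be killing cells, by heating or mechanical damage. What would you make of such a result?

Let's start with how much the ultrasound would have to do. Particles leave 75% of cells alive, and adding ultrasound leaves 20%, so acting independently it would have to kill nearly three quarters of the survivors. We deliver 45 J/cm², and medium absorbs little at 1 MHz. Allowing for absorption by the plastic, we might expect roughly a few degrees of warming, far short of what kills in one minute. Standing waves and cavitation can damage a monolayer, but at these settings, without added microbubbles, we would expect modest losses. Catalase is unlikely to supply bubbles, because together with glucose oxidase it consumes oxygen overall.

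Next we check the staining and rinsing. Ultrasound can open pores that admit propidium iodide, but survivable pores reseal within minutes, so staining a few hours later avoids that problem. Rinsing preferentially removes dead cells, which would tend to understate killing.

Then we have the light, since hematoporphyrin monomethyl ether is also a photosensitiser. Room light and the confocal laser could activate it, but both particle groups get that exposure, and brief imaging is unlikely to create a 55-point gap. We can simply handle the dishes in dim light.

We should therefore read this as ultrasound-enhanced killing by the particles, most likely sonodynamic. An ultrasound-only dish in the same geometry would answer your colleague directly, and we would expect it to sit near the untreated value. To assign the effect specifically to the sensitiser, we would also sonicate cells given particles lacking it.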